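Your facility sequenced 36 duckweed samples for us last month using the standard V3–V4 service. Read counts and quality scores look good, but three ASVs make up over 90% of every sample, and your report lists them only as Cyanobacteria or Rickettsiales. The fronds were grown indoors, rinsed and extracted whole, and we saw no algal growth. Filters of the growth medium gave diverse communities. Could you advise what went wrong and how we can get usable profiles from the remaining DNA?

Those three ASVs are almost certainly the duckweed's own chloroplast and mitochondrial 16S genes. Standard V3–V4 primers amplify both, and databases place chloroplasts within Cyanobacteria and mitochondria within Rickettsiales. Whole fronds contain mostly plant DNA, whereas your filters contain little, so the extracts should still be usable.

First, confirm the three sequences with BLAST, remove all organelle reads and see what remains. If samples retain a few thousand reads and their rarefaction curves level off, the existing data may be enough to compare dominant taxa.

Otherwise, we recommend re-amplifying with 799F/1193R, which largely avoids chloroplasts, and gel-purifying the bacterial product away from the larger mitochondrial band. Host removal ranges from nearly complete to poor, so first sequence a pilot of four extracts, plus a blank and a filter sample. If host reads stay high, add blocking oligos to the first PCR, matched to whichever organelles remain and carrying a 3′ C3 spacer to prevent extension. Repeat the pilot with and without them to reveal contamination or bias.

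The filters would need repeating with those primers. To keep V3–V4 instead, pilot chloroplast and mitochondrial PNA blockers in the same way. Check the blocker sequences against the three ASVs before ordering, then start with about 0.75 µM of each and a 10-second step at 78°C before primer annealing. Weaker bands are expected.

Please keep the DNA frozen and send us the remaining volumes and concentrations. About 10 µl per sample should cover either approach.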